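Time-resolved photoelectron spectroscopy is used to time the steps by which an excited molecule relaxes. A light pulse reveals each state by ejecting an electron from it. An intermediate can nevertheless go unseen, possibly because ionising it takes more energy than the pulse carries, and the whole sequence then appears too fast.

In general, a detector makes some demand of its target, and forms that cannot meet it drop out of the record.

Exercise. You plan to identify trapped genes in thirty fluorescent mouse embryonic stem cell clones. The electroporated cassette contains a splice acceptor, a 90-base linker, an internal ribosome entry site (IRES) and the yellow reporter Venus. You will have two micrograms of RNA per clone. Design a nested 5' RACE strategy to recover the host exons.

Solution. RACE also makes a demand: the message must contain three particular primer sites, whatever processing it has undergone. The primers correspond to the pulse, and a differently spliced message to the unseen state.

A trap can stay fluorescent while splicing skips its designed acceptor for a cryptic one just before the reporter, cutting out linker and IRES. This is documented for one mosquito construct and is a possibility to test in mouse cells. Linker primers would then yield nothing, or only rare, correctly spliced messages that seem to vindicate the design.

A more energetic pulse may help the spectroscopist, but harder amplification cannot restore a missing site. Put all three antisense primers within Venus, about 200–300 bases past the start codon for reverse transcription, 120–180 for outer PCR and 50–100 for inner PCR. Sequence undersized bands too. Locate each junction by reading upstream until the cassette match ends, and trim off cassette bases before mapping the host exon.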